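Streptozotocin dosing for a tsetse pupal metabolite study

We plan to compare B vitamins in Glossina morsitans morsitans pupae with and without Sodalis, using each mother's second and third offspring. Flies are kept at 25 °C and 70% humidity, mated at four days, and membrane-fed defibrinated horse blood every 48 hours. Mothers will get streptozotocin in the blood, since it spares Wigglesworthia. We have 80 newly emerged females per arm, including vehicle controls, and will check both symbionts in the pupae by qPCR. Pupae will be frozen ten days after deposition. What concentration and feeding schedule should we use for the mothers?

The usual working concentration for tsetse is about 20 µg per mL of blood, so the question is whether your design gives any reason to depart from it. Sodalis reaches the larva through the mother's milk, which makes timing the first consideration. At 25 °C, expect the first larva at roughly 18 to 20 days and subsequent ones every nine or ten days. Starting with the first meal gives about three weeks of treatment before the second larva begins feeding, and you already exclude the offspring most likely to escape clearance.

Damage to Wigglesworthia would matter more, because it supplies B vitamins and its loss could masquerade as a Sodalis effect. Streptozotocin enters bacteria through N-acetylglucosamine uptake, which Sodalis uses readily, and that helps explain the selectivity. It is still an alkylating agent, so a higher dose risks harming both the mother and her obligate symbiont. Might 20 µg/mL already harm her? Your design needs three cycles of breeding, and selectivity between two bacteria is no evidence of safety for the fly.

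Where the harm begins is something only an experiment on tsetse could show, and the evidence is thin. Even 2.5 µg/mL tends to shrivel the ovaries and end deposition after the first larva, with Wigglesworthia density unchanged. You would risk having no second or third offspring. A steady 0.5 µg/mL leaves fecundity intact and can still clear Sodalis from the young.

Give 0.5 µg/mL in every meal, every 48 hours, from emergence through the third deposition. Alongside your pupal qPCR, track each cycle's larvae per surviving female against the vehicle arm, which will reveal any ovarian failure.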